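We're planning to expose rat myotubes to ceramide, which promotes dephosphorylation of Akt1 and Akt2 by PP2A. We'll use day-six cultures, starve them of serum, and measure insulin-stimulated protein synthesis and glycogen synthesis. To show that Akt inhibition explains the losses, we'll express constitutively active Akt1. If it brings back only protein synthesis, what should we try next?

Your block would cover two related kinases and your repair just one. When family members specialize, that mismatch leaves some effects unrepaired, and makes the family seem less important than it is. Here Akt2 would still be inhibited, and since it matters for insulin's control of glucose metabolism, it could account for the glycogen defect. That needs checking in your myotubes, but moving straight to other pathways could mean abandoning the right one.

Test for division of labor first. See whether two distinct pan-Akt inhibitors reduce glycogen synthesis without ceramide. Silence each isoform separately, making sure that the other persists, and measure both outputs together. Then knock down PP2A during ceramide exposure. Protection would place the defect downstream of it, although it has many substrates besides Akt. If glycogen synthesis follows Akt2, try rescuing with active Akt2. Meanwhile, say only that Akt1 was insufficient.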